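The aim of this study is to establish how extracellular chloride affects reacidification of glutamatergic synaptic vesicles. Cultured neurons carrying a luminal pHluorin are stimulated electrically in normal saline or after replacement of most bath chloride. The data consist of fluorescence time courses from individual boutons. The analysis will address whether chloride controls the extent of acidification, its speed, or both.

The primary comparison will span chloride, gluconate and methanesulfonate, each at 5 and 25 mM HEPES. Holding HEPES constant is insufficient because chloride replacement itself makes the final pH sensitive to internalised buffer. We will estimate extent from normalised exponential fits with unconstrained plateaus, and speed from fluorescence decay under a post-stimulus pH 5.25 quench. Effects will be assigned to chloride only when they hold across substitutes and buffer levels. We anticipate consistent slowing, with a plateau confined to gluconate in high HEPES, although prior evidence is slight.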